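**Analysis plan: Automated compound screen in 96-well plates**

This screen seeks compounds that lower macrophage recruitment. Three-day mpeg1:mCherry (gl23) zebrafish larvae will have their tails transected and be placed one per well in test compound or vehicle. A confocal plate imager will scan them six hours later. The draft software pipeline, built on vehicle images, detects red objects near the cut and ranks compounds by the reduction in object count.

Screening larvae must also carry mpx:GFP (i114), so we will cross the lines and select offspring with both reporters. Some neutrophils are red in gl23 fish. A compound that blocks only neutrophils could therefore rank as a macrophage hit, however accurately the software outlines cells.

Both channels will be acquired through the entire tail. Single-transgenic sibling wells will establish thresholds and bleed-through. Within a fixed wound region, the pipeline will separate cells in three dimensions and assign them to red-only (R), green-only (G) or evenly double-labeled (D) classes. Green specks inside a red cell will not remove it from R. We will inspect a sample of assignments in individual slices.

Compounds will be ranked on R relative to vehicle, with G + D reported separately as neutrophils. Each treatment will also receive an overlap fraction, D/(R + G + D), and a red-count inflation estimate, D/R. Inflation of around a third is plausible, although the evidence is narrow and our control wells must establish the local value. Leading hits will be retested in csf1r reporter larvae, omitting pigment cells.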